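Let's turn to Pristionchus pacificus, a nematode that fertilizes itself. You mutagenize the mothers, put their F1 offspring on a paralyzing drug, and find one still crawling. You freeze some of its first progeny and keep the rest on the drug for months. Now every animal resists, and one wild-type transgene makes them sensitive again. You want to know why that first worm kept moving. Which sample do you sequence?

Choose those frozen progeny, alongside the parent strain, and keep the heterozygous calls. Your founder may have carried one broken copy each of two cooperating genes, both recessive, yet protective together. If one mutation suffices when homozygous, the drug fixes it. Its partner becomes unnecessary and, if its homozygotes are dead or sterile, gets purged. You would still see true breeding and rescue! Nobody knows how common this is, so recreate your leading allele. If its heterozygotes resist as the founder did, you're finished. Otherwise, search the early variants for a partner.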